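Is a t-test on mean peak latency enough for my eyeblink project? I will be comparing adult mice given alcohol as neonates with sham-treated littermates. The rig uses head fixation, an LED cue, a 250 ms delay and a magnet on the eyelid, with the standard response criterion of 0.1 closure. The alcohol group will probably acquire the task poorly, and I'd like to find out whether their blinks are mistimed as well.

That test can't tell you what is being averaged. The evidence is only anecdotal, but your criterion seems to let random lid twitches through. If those form more of the alcohol group's detections, they could imitate bad timing.

Start with a scatterplot of amplitude against latency for each group. Then fit peak and onset latency twice, with and without trial amplitude, accounting for mouse. Trust the adjustment only if it agrees with a comparison of big, similarly sized blinks. Don't adopt it automatically, since little blinks might be immature learned ones whose mistiming is real.

To choose, apply your unchanged detector, including its window and stability rule, to stretches without stimuli. Skip baselines already selected for stillness, as they undercount twitches. The uncued rate over the cued rate roughly gives each group's false fraction. If it is large, raising the criterion may or may not help, so verify that uncued hits drop and enough blinks survive.

Keep the unadjusted answer when the fits agree or false hits are scarce. When the alcohol group has the larger false fraction and adjustment shrinks the difference, headline the adjusted answer and print the other alongside.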